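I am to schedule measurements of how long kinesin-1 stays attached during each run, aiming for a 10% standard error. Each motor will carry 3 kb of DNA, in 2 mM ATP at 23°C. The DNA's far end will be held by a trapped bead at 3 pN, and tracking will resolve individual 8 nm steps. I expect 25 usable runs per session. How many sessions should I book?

A large appendage makes me pause, because such things can change how their carriers meet a binding partner. Freely trailing DNA of this length can add roughly 35–50% to kinesin's measured runs despite negligible drag. It probably lets a detached motor linger and rebind, merging consecutive runs.

That requires the motor to stay near where it let go. Mine will be on an anchored tether under tension, so recoil will pull it backward, and my tracking can resolve a slip as small as a step.

I'll therefore end each run at a backward slip or full release, with no cargo correction. For roughly exponential durations, the relative standard error is 1/√N. I need 100 runs, so I'll book four sessions.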